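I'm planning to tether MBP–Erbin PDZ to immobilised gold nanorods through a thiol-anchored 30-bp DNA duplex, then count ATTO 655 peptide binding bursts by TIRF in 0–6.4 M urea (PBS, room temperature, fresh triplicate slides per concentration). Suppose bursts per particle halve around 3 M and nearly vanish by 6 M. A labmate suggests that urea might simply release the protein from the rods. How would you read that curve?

Release would require some link in the tether to fail, and the duplex is the obvious candidate. Urea lowers DNA melting temperatures by roughly 2–2.5 °C per molar. A typical 30-bp duplex in PBS melts at roughly 65–75 °C, so it would lose about 7 °C at 3 M and 15 °C at 6.4 M, remaining far above room temperature. Urea does not cleave gold–thiol bonds or ordinary covalent protein–DNA linkages either. Losing half the protein at 3 M would take several times the available destabilisation.

Urea also raises viscosity and refractive index, but viscosity increases by only roughly 15% at 3 M and 40% at 6 M, and the plasmon shift is modest. Neither should nearly abolish the bursts. It can also weaken peptide binding to folded PDZ, shortening some events below detection. That could shift the apparent midpoint, and your burst durations will show whether it matters. MBP may unfold over a similar range, but the peptide reports on PDZ, and an unfolded MBP still tethers it.

I would read the curve as urea-induced loss of binding-competent PDZ, most likely through unfolding while it remains attached, with an apparent midpoint near 3 M for this construct. Your labmate's explanation is unlikely. Returning a 6 M slide to PBS with peptide but no fresh protein would be a simple confirmation, since refolding can restore bursts whereas protein that has washed away cannot.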